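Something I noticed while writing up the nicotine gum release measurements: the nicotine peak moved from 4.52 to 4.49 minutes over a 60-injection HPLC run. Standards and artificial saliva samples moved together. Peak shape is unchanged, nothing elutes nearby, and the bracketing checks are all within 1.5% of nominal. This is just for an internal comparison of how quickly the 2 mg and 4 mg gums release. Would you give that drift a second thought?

No, I wouldn't. A shift of 0.03 minutes is about two seconds, or 0.7%, which is ordinary over 60 injections and usually reflects a slight change in column temperature or mobile phase composition. Standards and samples moved together, so peak identity is secure, and bracketing checks within 1.5% show that quantitation held.

Use the data as they are for the 2 mg and 4 mg comparison, with no correction or rerun. If you want to record it, you could write: "Nicotine retention time shifted from 4.52 to 4.49 minutes over the run, with unchanged peak shape and all bracketing standards within 1.5% of nominal."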